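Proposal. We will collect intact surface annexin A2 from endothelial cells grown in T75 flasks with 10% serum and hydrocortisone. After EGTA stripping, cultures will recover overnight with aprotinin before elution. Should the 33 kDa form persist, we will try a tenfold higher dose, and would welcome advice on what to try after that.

Review. Your plan and its fallback both attack the same cause. When an independent process gives the same result, even perfect inhibition disappoints. Compare gently opened, non-replicating viral particles, which keep making DNA without their usual shell stabiliser, perhaps because remaining membrane substitutes for it.

Your substitute is a chymotrypsin-like activity, probably from serum, which can account for most of the 33 kDa material. Plasmin's product is nearly the same size, so you could spend flasks on dosing and then dismiss plasmin altogether.

Swapping to chymostatin alone would simply leave plasmin cutting. Replace the dose increase with 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin, given together as recovery begins. Aprotinin is unproven in this pairing. Include untreated and single-inhibitor wells, and accept a preparation only when signal below 36 kDa is very faint.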